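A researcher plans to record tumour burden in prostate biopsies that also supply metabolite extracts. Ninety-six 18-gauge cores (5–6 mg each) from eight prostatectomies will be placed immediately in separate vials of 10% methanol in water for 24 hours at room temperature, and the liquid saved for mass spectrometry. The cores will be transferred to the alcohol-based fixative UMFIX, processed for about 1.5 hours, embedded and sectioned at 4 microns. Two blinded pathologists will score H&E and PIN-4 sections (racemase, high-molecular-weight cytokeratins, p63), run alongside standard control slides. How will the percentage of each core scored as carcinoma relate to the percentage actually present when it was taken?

Scoring depends on gland architecture, nuclear detail and basal cells surviving until the tissue is fixed. Could the methanol step damage these? At around 70–80%, methanol quickly precipitates proteins and stops most enzyme activity, so it can extract metabolites while preserving histology. At 10%, it does not fix tissue. Methanol also crosses membranes freely, so this salt-free solution acts osmotically much like water.

A core less than a millimetre thick will therefore swell throughout and then autolyse for a day at room temperature. Glandular epithelium will suffer more than stroma, with ruptured and detached cells, smudged nuclei and indistinct nucleoli. UMFIX can only preserve what remains.

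PIN-4 is unlikely to rescue the reading. Keratins may persist, but loss of racemase could hide carcinoma, while loss of basal cells or p63 could make benign glands look malignant. The control slides will stain normally because they were never soaked, and the pathologists could agree while both being misled by the same damage.

The cores should instead go into about 80% methanol, with a few first compared against adjacent formalin-fixed cores. This would also limit continuing metabolism in the extracts.

As planned, the scored percentage will not reliably reflect the percentage originally present. Underestimation and unscorable cores are the likeliest outcomes, although some benign areas may be overcalled, so no simple correction will recover the true tumour burden.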